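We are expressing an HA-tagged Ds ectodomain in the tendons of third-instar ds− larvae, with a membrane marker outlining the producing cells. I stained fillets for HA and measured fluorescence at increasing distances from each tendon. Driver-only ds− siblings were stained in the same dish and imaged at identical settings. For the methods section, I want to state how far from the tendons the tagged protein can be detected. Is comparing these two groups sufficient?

Denticles far from a Ds source can change orientation relative to a mutant baseline even when signalling is impossible. When range is inferred from polarity, you therefore drive the same construct in ft− larvae, compare them with their own baseline, and accept only shifts larger than theirs.

Your measurement, however, is the HA tag itself. You are not inferring the protein's presence from a cell's response, so unexplained denticle turning cannot lengthen your estimate. Your two groups are sufficient, with the siblings supplying antibody background and autofluorescence. Removing Fat could alter where the ectodomain is retained, and subtracting that profile could erase real protein.

Go ahead by aligning the profiles at the marked tendon edge and averaging them within each larva. Subtract the driver-only mean at each distance, with confidence intervals across larvae. Report how far staining stays continuously above background, using unsaturated images and disregarding spread within the optical blur of the edge. Describe this as the detectable extent of tagged protein, which need not equal the distance over which polarity changes.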